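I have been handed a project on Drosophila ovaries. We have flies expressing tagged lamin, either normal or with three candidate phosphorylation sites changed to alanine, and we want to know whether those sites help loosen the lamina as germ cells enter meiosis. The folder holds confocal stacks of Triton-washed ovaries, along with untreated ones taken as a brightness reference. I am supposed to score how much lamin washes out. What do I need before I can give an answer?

I need those untreated ovaries as a main readout. Leftover phosphorylation could let lamin wash out normally even if its shift into the nuclear interior fails. From single equatorial planes, I'll calculate (rim − background)/(interior − background) per nucleus, then divide each ovary's early meiotic mean by its mitotic mean. I'll compare genotypes directly, using one ovary per fly. If wild type falls below 1 and the mutant stays nearer 1, the sites contribute even with normal washout. This rests on a few worm mutants, so I'll first check that wild-type flies show the drop.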